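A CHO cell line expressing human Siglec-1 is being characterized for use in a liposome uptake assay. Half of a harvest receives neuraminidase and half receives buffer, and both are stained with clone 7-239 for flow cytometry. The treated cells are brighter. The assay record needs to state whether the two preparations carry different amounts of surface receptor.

Background-subtracted fluorescence is proportional to receptor number times the fraction labeled. Hence R, the treated signal divided by the buffer signal, equals the abundance ratio times the labeling ratio.

The cell's own sialic acids hinder 7-239 despite its nanomolar binding, so removing them raises R without adding receptor. Clone 7D2 also blocks ligand binding, but its labeling ratio stays near one. Stain separate tubes with it: R(7D2) approximates the abundance ratio, and R(7-239)/R(7D2) roughly indexes unmasking. Evidence is limited, so if both clones rise substantially, check abundance by surface biotinylation and immunoblotting.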